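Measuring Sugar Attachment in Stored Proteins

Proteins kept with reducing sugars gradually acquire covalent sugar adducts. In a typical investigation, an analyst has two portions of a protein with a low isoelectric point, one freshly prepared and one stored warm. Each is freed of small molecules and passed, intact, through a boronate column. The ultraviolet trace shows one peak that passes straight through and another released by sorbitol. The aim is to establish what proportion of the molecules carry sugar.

The retained peak measures glycation only if unmodified protein passes through. For acidic proteins, the traditional loading buffer of 250 mM ammonium acetate, often supplemented with magnesium, can violate this condition and produce a large overestimate. Salt may screen the repulsion that otherwise keeps the protein off the negatively charged surface, although this explanation is untested.

The analyst therefore starts with 100 mM ammonium acetate alone at pH 8.6, which can still capture most glycated molecules. Both portions are run at several salt concentrations, and the concentration is reduced to minimize binding of the fresh portion, stopping before repeatability deteriorates. Complete elution generally calls for about 400 mM sorbitol, verified by showing that more releases nothing further.

The apparent glycated fraction is B/(B + F), where B and F are the blank-corrected bound and flow-through areas at 280 nm. The fresh portion's value is always reported too.

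Because these conditions have a narrow experimental basis, both peaks should be examined by intact mass spectrometry. Storage can create unglycated variants that also bind, and subtracting the control does not remove their contribution.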